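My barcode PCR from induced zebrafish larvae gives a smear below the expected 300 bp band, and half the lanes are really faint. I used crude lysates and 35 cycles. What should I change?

Some of that smear may be your result, since Cas9 editing produces deletions that run below the intact barcode. The faint lanes more likely reflect lysate inhibition, and 35 cycles can add artifacts. First, run uninduced siblings and a water control beside your samples on a 2% gel. A sharp uninduced band with smearing only after induction indicates editing. Smearing in both suggests poor PCR or degraded DNA, and a product under about 100 bp in water is probably primer dimer.

I'd make these changes:

- Dilute the lysates 1:5 and 1:20, using 1 µl per 25 µl reaction. If faint samples improve, they were inhibited. If they weaken, template is limiting, so bead-purify the DNA and add more.
- Lyse completely, and inactivate any proteinase K at 95°C for ten minutes so that it doesn't digest the polymerase.
- Use a hot-start, high-fidelity enzyme for 25 to 30 cycles, because overcycling encourages chimeras and exaggerates short alleles.
- If uninduced samples still smear, try an annealing gradient on freshly purified DNA, then new primers if necessary.

Don't cut out the 300 bp band for sequencing, as you would discard the deletion alleles. Clean up with about 1.5× beads instead, and sequence a few samples with an uninduced control to confirm editing before processing the rest.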